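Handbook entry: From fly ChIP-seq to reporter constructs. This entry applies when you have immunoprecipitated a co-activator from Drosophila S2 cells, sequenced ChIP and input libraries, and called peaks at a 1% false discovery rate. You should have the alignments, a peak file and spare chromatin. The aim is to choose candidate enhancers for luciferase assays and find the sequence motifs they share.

A ChIP library contains bound DNA plus fragments carried through nonspecifically. Both can exceed input, so the false discovery rate does not predict validation. Co-activators occupy open chromatin, yet a quarter or more of calls may lie elsewhere. These are mostly distal and largely fail retesting, making them poor cloning candidates.

1. Remove routine artifacts and obtain DNase-sensitive regions for S2 cells. A close relative will serve, since related cells share much open chromatin. ATAC-seq is a plausible alternative.

2. **Keep a peak only if its most enriched 250 bp directly overlaps an accessible region.** This step matters most. The narrow window prevents incidental overlaps. Save the rejects, and treat all compared factors alike.

3. Draw 1,000 size-matched random sets from input read positions to measure chance overlap. Yours should be far higher.

4. Tally losses separately for peaks centered within 500 bp of a transcription start site and for distal peaks. Heavy losses may signal a weak antibody or unsuitable map.

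5. Randomly pick 10 to 15 regions each from keepers, rejects and open regions without peaks, which control for openness itself. Run qPCR on two independent ChIPs. Divide each input-normalized level by the mean of two negative regions, scoring twofold or more as bound. Only keepers should commonly pass.

6. Confirm that rejects have markedly fewer motifs, active histone marks and partner overlaps. If they resemble keepers or often validate, reconsider the map or filter.

7. Search promoter and distal sites separately, because motif variants can differ.

Skip this filter for pioneer factors, heterochromatin proteins and treatments that remodel chromatin relative to the map. It sacrifices some real sites, and same-antibody qPCR cannot exclude cross-reactivity. Direct evidence is thin, and deep, reproducibility-filtered data may benefit less, so complete step 5 before cloning.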